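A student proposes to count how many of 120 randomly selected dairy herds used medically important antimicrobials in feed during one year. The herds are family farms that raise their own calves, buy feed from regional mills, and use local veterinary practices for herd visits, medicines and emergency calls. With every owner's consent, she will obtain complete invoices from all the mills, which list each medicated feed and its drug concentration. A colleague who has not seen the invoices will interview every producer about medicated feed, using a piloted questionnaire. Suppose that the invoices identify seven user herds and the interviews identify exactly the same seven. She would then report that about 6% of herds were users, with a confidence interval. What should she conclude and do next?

Two sources naming the same seven herds looks persuasive, and seven out of 120 is 5.8%, with an interval of roughly 3% to 12%. I want to see whether they could agree and still be wrong.

The interviewer has not seen the invoices, so one result cannot easily have steered the other. Random selection and universal consent leave little room for participation bias. Forgetfulness or concealment should have produced herds with medicated invoices and negative interviews, and there are none. Ionophores could inflate the count, since they are not classed as medically important, but the invoices name the drugs and let her exclude them.

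What does each source actually capture, though? An invoice records what a mill sold. An interview about medicated feed records what a farmer understands by that phrase, quite possibly the same mill deliveries. Anything fed to animals but bought elsewhere and called something else could escape both, and piloting would not necessarily expose that.

These farms raise their own calves, and calves drink milk or milk replacer. I know that in some countries replacer can contain neomycin and oxytetracycline, both medically important, and counts as medicated feed. It can come from a farm store, a dealer or a veterinary practice, and these farms already obtain medicines from their vets, potentially including powders to mix into milk or rations. A producer might call that calf milk or scours treatment and honestly deny using medicated feed. I cannot tell whether this happened here, but just seven such herds would double the estimate. Perfect agreement fits either no outside supply or a shared blind spot.

I am fairly sure she has measured use of mill-supplied medicated feed correctly, but for all in-feed use, seven herds is a minimum. Before reporting the broader figure, she should obtain consent to check veterinary dispensing and feed authorisation records for all 120 herds, and ask each producer specifically what went into calf milk and rations, confirming products from labels or receipts. She should then recount the users and calculate her interval from that total.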